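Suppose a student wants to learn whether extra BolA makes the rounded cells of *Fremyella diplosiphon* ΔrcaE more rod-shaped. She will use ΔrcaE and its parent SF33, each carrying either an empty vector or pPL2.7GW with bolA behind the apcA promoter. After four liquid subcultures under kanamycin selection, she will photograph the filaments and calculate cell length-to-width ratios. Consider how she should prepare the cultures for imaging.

**1. What is the customary way to grow these lines, and why does it fail?**

Everything would normally get a standard kanamycin dose, but the bolA lines lyse at such doses. Even at about 20 µg/ml, ΔrcaE can grow initially and collapse several subcultures later. She could lose her samples or mistake damage for a shape phenotype.

**2. What should she use, and must she know the mechanism first?**

She should use 3.5 µg/ml for SF33 and 6 µg/ml for ΔrcaE, matching each vector control to its partner. Whether surplus BolA or impaired resistance kills the cells remains unsettled, but these doses preserve growth and overexpression regardless.

**3. Which cultures are ready for the microscope?**

She needs cultures whose supernatants stay free of blue or pink pigment when samples are pelleted at each passage, and whose immunoblots show more BolA than the vector controls. If untransformed cells grow at these doses, she must also follow plasmid retention. She should then measure shape in the cultures that pass.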